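A band can appear on a DNA footprinting gel exactly where a gap belongs. The thymine substitute aminoallyl-dU is cut, for unknown reasons, by treatments meant for guanine and adenine. Anyone counting bands by the ordinary rules then misnumbers the positions.

Dimethyl disulfide and iodine, which normally add across a lipid's double bond, mostly replace an acetate if one lies next door. One compound then yields two unexpected isomers. In both cases, a standard reagent does different chemistry on an unusual structure.

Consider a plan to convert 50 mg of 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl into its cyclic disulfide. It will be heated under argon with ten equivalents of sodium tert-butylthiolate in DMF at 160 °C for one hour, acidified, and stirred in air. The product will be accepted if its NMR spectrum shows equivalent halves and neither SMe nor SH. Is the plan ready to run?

Again, a familiar reagent meets a special structure, and the output is read by rules that allow only the familiar reaction. The facing sulfur substituents correspond to the modified base or the neighbouring acetate, and the NMR criteria to the band count. The chemistry is unrelated, but a different product could likewise be recorded as the expected one.

Here that product is the dibenzothiophene. Hot thiolate can remove one sulfur and close this ring as the main reaction. Although the evidence is limited, it is the leading candidate for so similar a substrate, and it meets every acceptance criterion.

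The plan therefore needs a sulfur count. Obtain an accurate mass with soft ionization, and require a loss of 30.047 from the starting material for the disulfide. A loss of 62.019 indicates the dibenzothiophene. Read the shifts too: a narrow doublet well above δ 8, with coupling up to about 2 Hz, suggests the closed ring's bay protons.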